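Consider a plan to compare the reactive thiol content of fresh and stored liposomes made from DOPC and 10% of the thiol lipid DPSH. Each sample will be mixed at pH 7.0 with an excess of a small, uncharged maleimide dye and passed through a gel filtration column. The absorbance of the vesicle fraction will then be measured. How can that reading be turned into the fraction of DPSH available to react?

Each reacting thiol captures one dye molecule, and the column removes dye left in solution. The bound dye concentration is therefore c = A/(εl), where ε is the molar absorption coefficient and l is the path length. Here A is the absorbance after subtracting identically treated thiol-free vesicles, which accounts for scattering and dye merely lodged in the bilayer. Dividing by the recovered DPSH concentration, D, gives the labeled fraction, f = A/(εlD).

For f to represent available thiols, the label must be able to reach them. That condition fails for citrate gold on at least some negative thiol liposomes, where repulsion keeps the particles away. Such vesicles are made positive before gold is added, using 25% cationic DOTAP by mass or temporary acidification.

In this assay, the label is a small molecule with no charge, so that barrier is absent. Adding DOTAP would needlessly change the samples, and acid would slow the maleimide reaction. Label both batches by ordinary mixing at pH 7.0 and compare their values of f.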